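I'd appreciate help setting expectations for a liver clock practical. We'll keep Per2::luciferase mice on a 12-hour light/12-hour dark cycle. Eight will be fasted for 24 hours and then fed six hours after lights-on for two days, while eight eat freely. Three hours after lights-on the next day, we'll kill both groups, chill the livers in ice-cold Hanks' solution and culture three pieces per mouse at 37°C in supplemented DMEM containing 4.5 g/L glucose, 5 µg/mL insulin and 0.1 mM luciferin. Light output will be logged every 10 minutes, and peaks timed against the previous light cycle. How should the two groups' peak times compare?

Freely fed mice eat mainly in darkness, and their liver PER2 peaks around the middle to later part of the night. Food given six hours after lights-on arrives about six hours before feeding normally begins. After a 24-hour fast this is a strong timing signal, and the liver shifts towards it even though the light cycle holds the central clock in place. Two days should produce a substantial, though probably incomplete, advance.

The main concern is whether that phase survives preparation. Chilling, rewarming and fresh medium can all shift peripheral clocks, and 5 µg/mL insulin, roughly 0.9 µM, is enough to induce PER2. Because the groups reach dissection at different internal phases, these shifts need not cancel exactly. Erasing a difference of several hours, however, would require nearly complete resetting to a common phase. Freshly prepared liver explants generally retain phase differences imposed by feeding, including in ordinary supplemented media, and the protocol describes no deliberate synchronising treatment such as dexamethasone, forskolin or serum shock. An initial transient and some displacement of absolute peak time are therefore much likelier than loss of the group difference. Keeping the cold interval short and similar for both groups will limit this further.

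The transient could itself be mistaken for a circadian peak, making the groups appear alike. That is easily avoided by disregarding the initial settling period, detrending the traces and comparing the same complete cycle in both groups, usually the one peaking on the day after dissection. Much later cycles increasingly reflect differences in period between pieces.

The daytime-fed livers should peak earlier than the freely fed livers, by roughly three to five hours as a working estimate. Against the previous light cycle, controls should peak around the middle to later part of the projected night, and the daytime-fed group nearer its beginning. The direction of the shift is more dependable than either exact clock time.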